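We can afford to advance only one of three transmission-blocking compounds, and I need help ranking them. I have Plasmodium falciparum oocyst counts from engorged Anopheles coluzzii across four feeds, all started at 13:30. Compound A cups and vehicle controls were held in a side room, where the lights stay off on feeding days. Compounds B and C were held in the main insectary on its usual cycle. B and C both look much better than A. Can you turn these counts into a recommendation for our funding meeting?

Oocyst counts arise from the parasites a mosquito swallows, the compound's action, and the conditions around the meal. Those conditions include light. Darkness from a few hours before feeding until the next morning raises prevalence and intensity, even when feeding times match and meals are similar. Your controls were dark while B and C were lit, so some or all of their advantage could be false. Only A has a comparable control.

1. Label the existing cups by room and lighting. Report A against vehicle, but withhold the ranking. B and C have no controls in their room, so no model can separate their activity from room or lighting.

2. Repeat all four arms with equal lighting, which is the change that matters most. Keep cups dark for three hours before feeding, under foil during feeding, and in identical opaque containers for about 18 hours afterwards. Then restore 12:12.

3. Place every arm in each room you use, and check temperature and humidity inside the containers. Use uniformly reared, age-matched females over several feeds.

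4. Add lit vehicle cups alongside dark ones in one incubator, using the same cohort and culture, and compare meal sizes in a subsample. The evidence comes from one laboratory, so you need your own estimate of the effect.

5. Model infection status as binomial and counts as negative binomial, with zero inflation if needed. Make compound and lighting fixed effects, and feed and cup random effects. Inspect each feed separately too.

6. Look for controls with at least 50% prevalence and at least five oocysts per midgut, and report both values.

7. Calculate efficacy as 100 × (1 − treated/control) against the dark controls. Do this for both outcomes, since prevalence saturates as intensity rises.

Recommend a compound from these new estimates and their uncertainty.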